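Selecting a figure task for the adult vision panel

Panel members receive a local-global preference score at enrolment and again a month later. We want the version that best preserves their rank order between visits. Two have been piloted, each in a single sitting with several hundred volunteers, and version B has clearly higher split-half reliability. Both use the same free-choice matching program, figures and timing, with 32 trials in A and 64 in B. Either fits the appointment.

Use version B, as its higher split-half suggests.

1. Compare the designs. Split-half rankings can reverse at retest when tasks differ in stability, as instructed letter reporting and undirected matching do. These versions differ only in length, so they measure the same bias with the same stability.
2. Correct each split-half h with 2h/(1+h) and take the higher value. With stability equal, less trial noise means better retest, and the large pilot makes the ranking dependable.
3. Apply the same discount for elapsed time to both, because real change affects them equally.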